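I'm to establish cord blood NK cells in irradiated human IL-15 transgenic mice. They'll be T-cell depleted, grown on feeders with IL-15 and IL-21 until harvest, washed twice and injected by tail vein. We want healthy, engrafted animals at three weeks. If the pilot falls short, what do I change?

These cells move straight from abundance into the test, and physiology outlasts the medium that shaped it. Bacteria unable to make a cofactor can keep dividing after washing, probably on reserves from their broth.

My cells would bring activation along. Expanded NK cells can cause weight loss in such mice within 24–48 hours, severe with some donors, probably for that reason. For cord blood that's only a suspicion, but I could wrongly abandon the source.

So if early weight loss is the trouble, I'll wash half the next batch and culture it without cytokines for the final two to four days, starting at a million cells per mL. Against the unrested half, it should show lower CD69, steadier mouse weights and less plasma human IFN-γ, with engraftment preserved.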